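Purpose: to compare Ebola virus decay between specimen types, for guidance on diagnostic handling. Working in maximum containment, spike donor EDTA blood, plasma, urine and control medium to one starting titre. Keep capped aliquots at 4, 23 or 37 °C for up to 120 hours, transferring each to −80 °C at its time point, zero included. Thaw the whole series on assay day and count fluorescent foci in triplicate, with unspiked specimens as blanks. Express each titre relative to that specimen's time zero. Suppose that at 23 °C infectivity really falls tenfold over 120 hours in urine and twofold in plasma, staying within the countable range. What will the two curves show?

Freezing and thawing may cost some infectivity, possibly more in urine than in protein-rich plasma. However, every aliquot, including time zero, is frozen and thawed once, so a proportional loss cancels when each specimen is divided by its own baseline. The same holds for any constant effect of the specimen on focus formation. Up to five extra days at −80 °C should cause negligible decay, and the titres remain countable. The curves will therefore recover the real difference, within counting error. Both start at 100%, and by 120 hours urine falls to about 10% (1 log10), while plasma declines more gently to about 50% (0.3 log10).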